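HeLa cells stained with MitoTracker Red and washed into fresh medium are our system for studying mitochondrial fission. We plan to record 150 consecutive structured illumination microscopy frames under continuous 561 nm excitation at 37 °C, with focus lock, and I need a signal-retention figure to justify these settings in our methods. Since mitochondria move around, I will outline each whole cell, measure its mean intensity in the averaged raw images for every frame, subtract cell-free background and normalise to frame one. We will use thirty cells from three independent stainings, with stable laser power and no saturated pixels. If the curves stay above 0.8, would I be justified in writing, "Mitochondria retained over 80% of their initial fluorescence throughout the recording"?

The proposed sentence concerns fluorescence in mitochondria, while the measurement covers the whole cell. The two agree only if the mitochondrial share of the signal stays constant from the first frame to the last.

Stable power, focus lock and unsaturated pixels remove the main instrumental errors. Averaging the raw images evens out the illumination pattern and avoids reconstruction scaling, while whole-cell outlines accommodate mitochondrial movement. The curve should therefore report bleaching and dye loss from the cell fairly.

Dye moving within the cell is different. MitoTracker Red accumulates according to membrane potential, and continuous excitation can generate reactive oxygen species that depolarise mitochondria. Some versions react with thiols, but that does not guarantee that all the dye is anchored in a live cell. Unbound dye can escape into the cytosol, where it remains inside the outline. Neither the initial wash nor subtraction of cell-free background corrects for this.

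For illustration, suppose mitochondria initially hold 90 of a cell's 100 signal units. If 30 units move into the cytosol with similar brightness, and everything bleaches by 10%, the whole-cell curve ends at 0.90. The mitochondria, however, hold 54 units, or 60% of their starting signal. Such leakage is only a risk here, but the planned curve cannot exclude it, and thirty cells would share the same blind spot. It also matters biologically, because depolarisation can promote fragmentation.

Whole-cell curves above 0.8 would therefore not justify the sentence. Instead, segment the mitochondria afresh in each frame, using a method that tolerates dimming so that faded ones are not dropped. Measure those masks on the averaged raw images, subtract nearby cytoplasmic intensity and normalise to frame one. The sentence is justified if these mitochondrial curves stay above 0.8 throughout.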